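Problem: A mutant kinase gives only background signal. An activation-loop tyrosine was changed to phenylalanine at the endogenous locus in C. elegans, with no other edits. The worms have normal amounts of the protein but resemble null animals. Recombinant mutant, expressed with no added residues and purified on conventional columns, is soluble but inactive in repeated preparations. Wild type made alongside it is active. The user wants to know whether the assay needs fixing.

Assessment: The low signal is probably real. An inactive mutant deserves suspicion when it has been tested only as a fusion, because a substitution can look crippling with GST and harmless with MBP even though wild type works with either. That situation calls for a second tag and, ideally, untagged protein. Here, neither the recombinant enzyme nor the worm protein has ever had a fusion partner, and their results agree. A tag cannot explain the loss.

Action: Complete the standard analysis with the existing proteins. Run mutant, wild type and a kinase-dead control at matched molar concentrations, keeping autophosphorylation and substrate phosphorylation within the linear range. Express each result as (mutant rate − dead rate) / (wild-type rate − dead rate). If independent preparations stay near zero, report that the tyrosine is required for activity in vitro, consistent with the animals' phenotype. No recloning is needed.

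Scope: This result does not explain why the residue matters. Detect phosphorylation directly before describing it as a phosphorylation site.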